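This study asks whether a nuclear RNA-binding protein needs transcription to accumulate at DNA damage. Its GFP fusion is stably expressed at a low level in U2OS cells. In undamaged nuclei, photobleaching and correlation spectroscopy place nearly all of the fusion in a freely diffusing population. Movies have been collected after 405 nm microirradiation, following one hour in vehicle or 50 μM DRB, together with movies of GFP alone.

The analysis will be a direct comparison of vehicle and DRB. That comparison becomes hard to read when most of a protein is occupied in splicing, because inhibition can release molecules and strengthen a stripe even while removing nascent RNA. This fusion is already almost entirely free, so DRB has little to release. No expression series or splicing inhibitor arm is needed.

After subtracting background, we will calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)] for each cell. Undamaged regions will define the noise band around one, and GFP alone must show no recruitment. We will confirm transcription inhibition by EU incorporation and comparable damage by γH2AX staining.

The primary outcome will be peak R minus one, averaged within each independent experiment. We will report the difference between treatments with its confidence interval.

A weaker stripe under DRB will support a contribution from ongoing transcription, without identifying what the protein binds. An unchanged stripe, with a narrow interval, will indicate little dependence under these conditions.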